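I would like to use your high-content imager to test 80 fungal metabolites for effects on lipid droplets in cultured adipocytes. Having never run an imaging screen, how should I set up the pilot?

Start with one control plate before using any metabolites, since uneven differentiation is usually the biggest problem. Assuming 3T3-L1 cells, I'd do the following.

- Seed about 10,000 cells per well in coated, black, clear-bottom 96-well plates, filling the edges with PBS. Induce two days after confluence.
- Treat from around day 8 for 48 to 72 hours to study existing droplets, or throughout differentiation to study their formation.
- Spread vehicle and positive controls across the plate, with DMSO constant at 0.1%. Try 10 µM isoproterenol for droplet loss or 1 µM rosiglitazone for increased differentiation.
- Fix in 4% formaldehyde for 15 minutes, then stain with BODIPY 493/503 and Hoechst, each at 1 µg/mL, for 30 minutes. Avoid detergent and pipette gently, as adipocytes lift easily.
- Image nine fields per well at 20x with fixed exposures, measuring nuclei, droplet number, size and lipid area per cell.

Once controls separate well (Z′ around 0.4 or better), screen at 10 µM on duplicate plates. Fungal metabolites can fluoresce, so image before staining too, and switch to LipidTOX Deep Red if green background is troublesome. Flag wells losing over 30% of their nuclei as possibly toxic, and confirm hits with an eight-point dose response.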